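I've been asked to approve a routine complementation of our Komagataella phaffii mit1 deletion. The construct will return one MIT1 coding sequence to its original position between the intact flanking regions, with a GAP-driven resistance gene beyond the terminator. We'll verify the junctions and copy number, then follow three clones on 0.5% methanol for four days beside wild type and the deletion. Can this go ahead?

Seeing a housekeeping promoter in a construct for an inducible regulator makes me stop. If it becomes the regulator's only source, the cell loses the surge it normally gets on induction. With a lone GAP-driven MIT1, that means less AOX1 and DAS transcript, slower growth on methanol and formaldehyde that takes longer to clear.

For that to happen, though, GAP has to be driving MIT1. On this map it drives only the resistance gene. The coding sequence goes back behind its own undisturbed promoter, at its usual copy number, so methanol should induce it as before. No promoter has been substituted, and I have no dosage to titrate.

I'll approve the plan as written, with the three clones, both controls and the four-day growth curves.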